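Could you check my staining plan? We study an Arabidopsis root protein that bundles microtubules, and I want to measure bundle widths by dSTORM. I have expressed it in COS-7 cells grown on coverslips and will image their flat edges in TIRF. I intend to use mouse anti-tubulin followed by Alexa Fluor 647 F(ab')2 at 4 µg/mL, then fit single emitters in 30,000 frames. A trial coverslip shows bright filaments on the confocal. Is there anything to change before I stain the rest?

Single-emitter fitting needs isolated flashes against a dark background. In intact plant roots, ordinary secondary concentrations can defeat it, because the wall restricts TIRF and deeper illumination excites out-of-focus dye and autofluorescence. Diluting the secondary to around 0.04-0.1 µg/mL can help there, although results vary between labs and need checking by titration.

Your protein comes from roots, but your specimen is a thin animal cell lying directly on glass. It has no wall, and TIRF excites only the first hundred or two hundred nanometers. Go ahead with 4 µg/mL. A hundredfold dilution would risk leaving gaps in your filaments.

Stain as planned, wash, postfix, and mount in fresh switching buffer with beads for drift correction. Drive most of the dyes dark, then record your 30,000 frames. Look through the first movie to confirm that blinks are separate, including within bundles, as you would for any sample. Finally, check that single microtubules reconstruct as continuous lines roughly 50-60 nm wide, and measure bundles from perpendicular profiles, using untransfected cells as your reference.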